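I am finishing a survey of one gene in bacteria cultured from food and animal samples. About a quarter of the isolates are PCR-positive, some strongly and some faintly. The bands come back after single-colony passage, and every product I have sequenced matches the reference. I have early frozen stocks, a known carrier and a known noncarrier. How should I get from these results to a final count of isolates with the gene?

Counting those bands could greatly overstate the number of carriers. Template far below one copy per genome can stay detectable through five passages, and a matching sequence does not tie it to the isolate. Base your count on abundance instead.

Extract DNA from early cultures of the positives. Run replicate qPCRs with equal inputs for your target and a single-copy chromosomal reference, including both control strains and an extraction blank. Check melting curves, and get each assay's E = 10^(−1/slope) from Cq plotted against log10 template.

Then compute R = E_target^ΔCq_target / E_reference^ΔCq_reference, subtracting the isolate's Cq from the carrier's each time. Count isolates near 1, allowing for plasmid copy number. Report those around 0.001 or less, roughly ten or more cycles late, as trace signals. Test several colonies from any in between, and check that levels hold over about five passages.

The evidence behind these boundaries is thin, so sequence representative and ambiguous genomes. Search both assemblies and raw reads, expecting recognizable flanks and depth similar to or above the chromosome's.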